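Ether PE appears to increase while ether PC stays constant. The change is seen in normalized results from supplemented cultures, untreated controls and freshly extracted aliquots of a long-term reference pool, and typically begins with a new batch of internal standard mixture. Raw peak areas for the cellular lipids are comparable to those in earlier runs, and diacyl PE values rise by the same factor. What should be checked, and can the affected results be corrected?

The new mixture most likely contains less PE internal standard than its assigned concentration. Ether and diacyl PE presumably share that standard, so a smaller denominator inflates both equally while leaving PC unchanged. The shift in the reference pool and the stable raw lipid areas argue strongly against a biological increase.

First, plot the raw PE standard area and its ratio to the PC standard across the batch change. Both should fall by the reciprocal of the apparent increase. If so, look for a dilution error, incomplete dissolution or degradation. Warming and sonicating the stock may restore undissolved PE, while increased corresponding lyso-PE suggests hydrolysis. If the areas are unchanged, check the concentration and standard assignment in the processing method. Confirm by comparing old and new mixtures in triplicate in the same reference pool, or use a fresh certified standard if the old mixture is gone.

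The results can be corrected if the bias is constant. Reprocess with the measured concentration, or divide affected PE values by the reference pool's new-to-old ratio, then verify with a few re-extracted samples. If the bias drifts, use each run's reference pool instead. Recalculate totals, mole percentages and PE/PC ratios, retain the originals and document the factor.

Fold changes within a run using one mixture remain valid. Overlap future standard batches before switching.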